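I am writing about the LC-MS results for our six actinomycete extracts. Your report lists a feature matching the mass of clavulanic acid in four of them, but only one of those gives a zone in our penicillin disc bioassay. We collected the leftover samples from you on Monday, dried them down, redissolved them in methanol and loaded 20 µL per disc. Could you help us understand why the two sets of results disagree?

The likeliest explanation is that three of the extracts put too little intact clavulanic acid on the disc. LC-MS detects far less than a bioassay needs, so first check whether your active extract also has the largest peak area in the report.

Handling may have widened the gap. Clavulanic acid degrades during storage and drying, especially with warmth or residual acid, and methanol can open its β-lactam ring. For the repeat, use fresh culture supernatant or extract in cold buffer at pH 6 to 7, and test it that day or store it at −80 °C. Wells holding 50 to 100 µL will also deliver more than your discs.

The other possibility is that the feature is a different compound, since a mass match alone is not an identification. That needs retention time and MS/MS compared with an authentic standard.

To separate these, split each fresh sample, assay half, and send us half frozen with some potassium clavulanate so we can check identity and concentration. Alongside your samples, run a clavulanate dilution series and one portion taken through your drying and methanol steps. The series gives your detection limit, and a smaller zone from the treated portion reveals handling losses.

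Please also include a plate without penicillin, because a zone there would mean your active extract contains an antibacterial of its own. If you use Klebsiella with the usual 6 µg/mL penicillin G, try a plate at 60 µg/mL too, checking that the lawn stays even. The lower level suits abundant clavulanic acid but can miss weaker activity.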